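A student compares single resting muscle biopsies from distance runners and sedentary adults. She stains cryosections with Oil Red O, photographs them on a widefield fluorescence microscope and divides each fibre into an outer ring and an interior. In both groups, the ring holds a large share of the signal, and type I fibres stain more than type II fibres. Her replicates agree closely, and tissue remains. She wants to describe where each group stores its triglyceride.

**1. Can she treat the ring's share of the signal as its share of the triglyceride?**

No. Oil Red O can exaggerate peripheral storage, possibly by staining membrane lipids and obscuring droplets with background. This comes from the stain, so it applies at rest and on a widefield microscope too. Close replicates can all share the error.

**2. What should she do to locate the stores?**

She should use electron microscopy or stain fresh, fixed sections with BODIPY 493/503 for 20 minutes in darkness, after fibre type and laminin labelling. Imaging within about a day and holding thresholds uniform, she should calculate 100 × stained area / region area for the interior and for rings of 2 and 5 µm. She can then test the region-by-group interaction. Because the supporting evidence is narrow and BODIPY may have its own bias, she should also compare both dyes on adjacent sections.

**3. Which existing finding is safest?**

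The ranking of fibre types is safest, because whole-fibre patterns depend less on the dye, although absolute values differ.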